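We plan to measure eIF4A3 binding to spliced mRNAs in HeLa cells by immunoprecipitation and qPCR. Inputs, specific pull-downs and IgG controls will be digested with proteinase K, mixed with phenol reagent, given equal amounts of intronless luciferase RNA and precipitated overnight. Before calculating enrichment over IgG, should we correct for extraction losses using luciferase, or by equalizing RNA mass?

Dividing by a supposedly inert reference can erase signal if the reference shares the activity being measured. Cellular intronless mRNAs can do this, since eIF4A3 and Casc3 crosslink to them. Labs' results are mixed, so those references need checking against a control pull-down and depletion.

For that bias to arise, though, the RNA must meet the protein before the beads are washed. Yours enters after the pull-down, when the protein is digested and denatured. Its recovery cannot reflect binding.

Use luciferase, because equalizing mass would remove real differences in how much RNA came down. Correct each sample for luciferase recovery, calculate percent input, and compare each amplicon with its IgG value as planned.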